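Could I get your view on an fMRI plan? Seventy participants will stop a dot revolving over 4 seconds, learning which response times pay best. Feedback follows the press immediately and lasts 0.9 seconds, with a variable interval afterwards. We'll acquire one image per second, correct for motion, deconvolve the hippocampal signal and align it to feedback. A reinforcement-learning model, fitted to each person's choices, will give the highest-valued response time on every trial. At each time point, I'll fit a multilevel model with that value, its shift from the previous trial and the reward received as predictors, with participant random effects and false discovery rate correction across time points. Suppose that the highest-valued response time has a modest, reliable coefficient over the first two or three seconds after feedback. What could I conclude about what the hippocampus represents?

You couldn't yet conclude that the hippocampus represents the highest-valued response time, because the response just made could produce the same coefficient.

As people learn, they press near the time they value most, so those two quantities will be correlated, probably strongly. Actual response time also sets how long the dot was moving before feedback, which can differ by seconds. Any activity that builds during that wait will therefore vary with your predictor. Would deconvolution remove it? I wouldn't expect so. The haemodynamic response spans many seconds, its shape is only approximated, and you're sampling once a second, so some earlier activity will smear into precisely those first two or three seconds. The variable interval comes too late to separate press from feedback, and neither reward nor the value shift accounts for duration.

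I'd add the current response time at every time point, allowing for nonlinearity, and check that enough exploratory trials separate the two predictors. If the coefficient survives, value encoding becomes a reasonable interpretation.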